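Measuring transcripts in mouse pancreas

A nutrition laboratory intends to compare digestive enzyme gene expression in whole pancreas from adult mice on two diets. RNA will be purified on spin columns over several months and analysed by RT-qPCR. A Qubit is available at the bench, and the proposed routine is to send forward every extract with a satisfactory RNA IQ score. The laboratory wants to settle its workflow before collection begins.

A quality score is useful as a gate only if it rejects bad samples. In Trizol-extracted RNA from neonatal pig islets, IQ can appear satisfactory when electrophoresis reveals severe degradation, and a small body of evidence indicates that those extracts amplify late or cannot be quantified. Whether the same holds for mouse pancreas or column purification has not been established. The laboratory must find out in its own material, or risk attributing the effects of poor RNA to diet.

Begin by assembling pancreatic extracts that range from the best to the worst, all prepared by the intended method. Including degraded RNA matters more than anything else in this exercise. Two scores that agree on intact samples reveal nothing about whether either will catch a damaged one.

For each extract, record IQ and obtain an RNA integrity number (RIN) on a Bioanalyzer. Where none is available, a TapeStation or a denaturing gel showing the 28S and 18S bands can be tried. Then make cDNA from the same quantity of every extract and measure a reference gene, leaving its Ct values unnormalised.

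Plot those values against RIN. The point at which poorer integrity begins to delay amplification supplies a working cut-off. Now look at the IQ scores of the extracts that fall below it. An acceptable IQ beside a low RIN and a late Ct means that electrophoresis must stay in the routine. If IQ singles out every bad extract, it may serve for this tissue and preparation. If the set contains no bad extracts, the question is still open.

In the diet experiment itself, omit failing samples and confirm that integrity is both sufficient and alike in the two groups, because an imbalance would confound the comparison.

The workflow should therefore specify electrophoresis for every extract, to be relaxed only after IQ has passed this test.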